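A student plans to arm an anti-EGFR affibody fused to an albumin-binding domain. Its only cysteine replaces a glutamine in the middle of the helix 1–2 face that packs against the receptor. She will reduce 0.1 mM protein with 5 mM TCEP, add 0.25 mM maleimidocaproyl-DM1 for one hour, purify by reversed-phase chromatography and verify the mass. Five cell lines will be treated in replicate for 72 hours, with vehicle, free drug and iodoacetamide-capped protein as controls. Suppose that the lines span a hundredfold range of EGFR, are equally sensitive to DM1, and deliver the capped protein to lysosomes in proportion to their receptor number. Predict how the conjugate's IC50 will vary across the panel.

The expected trend requires DM1 to attach to the protein, travel with it to EGFR, and be released as an active catabolite in lysosomes.

At conjugation, TCEP is in twentyfold excess over maleimide and can consume it in competition with the protein thiol. The yield may be poor, so TCEP is best removed first. However, chromatography should separate the more hydrophobic conjugate from unmodified protein, and the mass check establishes its identity. This loss affects how much is obtained, without changing the behaviour of the purified product.

The next step is receptor binding. The only cysteine lies in the middle of the face that packs against EGFR. Capping adds just 57 daltons and produces a side chain much like the original glutamine, so the control can plausibly bind normally. The conjugate places roughly a thousand daltons of linker and bulky drug at that same position. A flexible linker can sometimes escape from the edge of an interface, but there is little room to do so from its centre. An affinity loss of orders of magnitude is likely, and a correct mass would not reveal it. The capped protein's lysosomal delivery therefore cannot be assumed for the conjugate.

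Most conjugate will instead remain in the medium, bound to any albumin it recognizes, with a little entering by fluid-phase uptake. The linker is non-cleavable, so little permeable drug should be released outside the cells.

The predicted IC50 is therefore high and roughly flat across the panel, far above that of free DM1 and possibly beyond the tested range. Any differences should mainly reflect nonspecific uptake, with residual targeting showing, at most, in the richest line. Measuring binding of the actual conjugate and competing with excess unarmed affibody would confirm this. To obtain potency that rises with EGFR, the student should restore the glutamine and move the cysteine to the C-terminus.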